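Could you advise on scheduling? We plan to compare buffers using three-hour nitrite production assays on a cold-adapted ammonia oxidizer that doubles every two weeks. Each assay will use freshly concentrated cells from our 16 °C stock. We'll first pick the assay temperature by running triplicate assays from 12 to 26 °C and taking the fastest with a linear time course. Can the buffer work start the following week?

Yes. Choosing a temperature from a single exposure can mislead when the choice has to hold for much longer than the test. A cold-adapted ammonia oxidizer may grow fastest at first in warmth that it can't sustain, probably because damage builds up over generations. That is why a growth optimum takes at least three passages to establish.

But such a decline needs a lineage that goes on living at the chosen temperature. Your cells will spend under one percent of a doubling time there, and every assay starts again from the stock. The pilot therefore gives exactly the exposure that the real assays will.

Run the triplicates once, compare the slopes of nitrite against time, take the fastest linear one, and book the buffer comparison for the next week.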